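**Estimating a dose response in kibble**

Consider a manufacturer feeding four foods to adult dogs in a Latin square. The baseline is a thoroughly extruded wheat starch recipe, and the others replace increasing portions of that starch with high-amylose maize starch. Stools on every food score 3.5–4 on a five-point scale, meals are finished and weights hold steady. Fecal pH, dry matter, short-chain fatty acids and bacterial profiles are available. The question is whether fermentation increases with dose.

A baseline is useful only if the animals tolerate it. Trouble arises when starch is replaced with a large amount of sugar, such as 45% dextrose. Diarrhea can follow, probably because water is drawn into the gut, and the resulting high pH, scarce fatty acids and altered microbiota can be mistaken for evidence that the other foods are beneficial. Here the baseline is cooked starch and the dogs pass normal stools. All four foods belong in the ordinary analysis.

First, present stool scores, dry matter, intake and weight change by food, so that readers can see the evidence of tolerance.

Second, measure resistant starch in the finished kibbles and use those values as the doses. Extrusion changes how much survives, and even an assay of ground kibble only approximates what enters the colon.

Third, express fatty acids per gram of dry feces by dividing each wet concentration by that sample's dry matter fraction.

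Fourth, fit a mixed model with food and period as fixed effects and dog as a random effect. Test the dose trend and all six pairwise contrasts, adjusting for multiple comparisons. Keep the baseline in throughout.

Fifth, analyze bacterial taxa with the same design and control the false discovery rate. Interpret diversity together with the clinical observations, since a higher index does not by itself mean better health.

Finally, report estimates with confidence intervals. If acids rise and pH falls with dose, the usual reading is appropriate: the added starch increased fermentation. A flat response is also plausible, because even a fourfold span at low concentrations can leave total acids and microbiota much the same. Results differ from one laboratory to another, so check what effect sizes your intervals allow and confine the conclusion to the doses and processing used.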